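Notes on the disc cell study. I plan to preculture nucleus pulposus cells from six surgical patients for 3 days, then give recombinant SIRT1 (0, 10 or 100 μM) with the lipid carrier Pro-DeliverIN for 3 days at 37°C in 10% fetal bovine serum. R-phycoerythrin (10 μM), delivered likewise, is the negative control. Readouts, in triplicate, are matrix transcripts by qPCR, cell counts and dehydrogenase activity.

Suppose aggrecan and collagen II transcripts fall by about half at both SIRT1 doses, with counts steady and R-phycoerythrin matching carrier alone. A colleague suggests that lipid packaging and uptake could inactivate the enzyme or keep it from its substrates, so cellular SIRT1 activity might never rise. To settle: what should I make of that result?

Let's suppose our colleague is right and ask what we would see. If packaging left SIRT1 inert or stranded in endosomes, it would be just another cargo, and we would expect it to behave like R-phycoerythrin. Instead, the transcripts halve. Some enzyme surely is lost on the way in, but with this much supplied, only a small fraction needs to arrive intact. Failed delivery would be a good explanation for a null result, but it cannot by itself explain this one.

Could we be seeing the stress of protein loading? R-phycoerythrin does nothing at 10 μM, where SIRT1 already has its full effect, and it is the heavier protein. Steady counts also argue against cell loss. We lack a matched control at 100 μM, but our conclusion doesn't need that dose, and the plateau could simply reflect a saturated carrier.

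What remains is something peculiar to the SIRT1 stock, such as endotoxin. At these large doses we should check that, although the absence of any further effect with ten times more material gives it no particular support.

So we can take the result as evidence that SIRT1 treatment lowers aggrecan and collagen II transcripts in these cells, beyond any effect of carrier or protein load. The colleague's objection doesn't overturn that. Increased SIRT1 activity is the likeliest explanation, though we haven't measured it. To claim that deacetylation is responsible, we would look for reduced p53 acetylation and for loss of the effect with EX-527 or a catalytically inactive mutant.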